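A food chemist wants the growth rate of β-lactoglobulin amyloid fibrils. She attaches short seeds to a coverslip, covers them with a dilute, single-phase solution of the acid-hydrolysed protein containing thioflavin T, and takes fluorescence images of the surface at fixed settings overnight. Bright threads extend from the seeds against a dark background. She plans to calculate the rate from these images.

Discarding these images would waste a valid measurement. Each pixel's signal is background plus fibril-bound dye plus any dye glowing within condensates. When condensates exist, they can look equally bright before and after amyloid forms, so timing needs a bulk fluorescence half-time backed by electron microscopy.

Her solution has one phase, which makes the condensate term zero. Subtracting background therefore leaves the fibril signal, and a lengthening thread marks growth. She should proceed by tracing each thread, fitting L(t) = L0 + vt to its length, and reporting the spread of rates v.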